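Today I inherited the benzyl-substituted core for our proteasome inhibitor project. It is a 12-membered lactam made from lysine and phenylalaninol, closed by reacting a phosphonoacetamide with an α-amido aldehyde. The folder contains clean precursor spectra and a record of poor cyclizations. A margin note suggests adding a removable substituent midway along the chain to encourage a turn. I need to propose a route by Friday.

A rushed proposal would follow that note and alkylate the lysine–phenylalaninol amide, which could leave me with no macrocycle at all. That nitrogen is attached to the aldehyde's α-carbon, where bulk probably costs more than folding gains. I want my substituent, 2,4-dimethoxybenzyl (Dmb), on the ε-nitrogen instead.

This means installing it first. I will reductively aminate Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde (NaBH₃CN, acetic acid, methanol, 40 °C, overnight). Only then will I introduce the phosphonate, using 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. PyAOP/DIPEA coupling to phenylalaninol and oxidation with 1.2 equivalents of Dess–Martin periodinane will provide the aldehyde.

After thiosulfate and bicarbonate washes, I will feed it over two hours into THF containing Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4), then leave it overnight at room temperature and about 5 mM. Four hours in 9:1 TFA/thioanisole at 50 °C should strip both protecting groups.

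The steric argument is unproven, so I will verify monomer formation by MS on a small batch first.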